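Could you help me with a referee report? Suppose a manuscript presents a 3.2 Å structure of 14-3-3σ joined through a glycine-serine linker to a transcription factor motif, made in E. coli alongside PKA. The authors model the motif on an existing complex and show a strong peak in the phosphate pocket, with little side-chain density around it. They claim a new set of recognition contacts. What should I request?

Ask them to establish which residue is bound. In such fusions, an apparently phosphorylated linker serine can enter a neighboring groove backwards, a possibility supported by only one structure, and a borrowed model would conceal it. Request a map calculated without peptide, with the tail traced and counted from the conserved C-terminal tryptophan for each groove, including symmetry mates. Given the weak density, they should refine motif and linker candidates identically in both directions and compare omit maps. Accept the contacts if the intended residue binds forwards. If they cannot tell, have them call the assignment ambiguous.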